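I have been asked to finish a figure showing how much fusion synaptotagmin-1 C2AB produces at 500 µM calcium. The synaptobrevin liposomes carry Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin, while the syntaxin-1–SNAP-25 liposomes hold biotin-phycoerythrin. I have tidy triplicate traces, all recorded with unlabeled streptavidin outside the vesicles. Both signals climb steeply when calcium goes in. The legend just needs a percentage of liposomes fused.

Before I write a number, I notice that every trace has the probes on the same sides. With C2AB, both signals can be much weaker when the labels trade places. Triplicates would simply repeat that dependence, and the external streptavidin only deals with leakage.

So I need four fresh batches: the existing pair, plus syntaxin-1–SNAP-25 liposomes with both dyes and Cy5-streptavidin, and synaptobrevin liposomes with biotin-phycoerythrin. I will check that corresponding batches match in size, lipid concentration, protein incorporation and probe spectra with and without detergent. Otherwise I could be looking at a bad reconstitution. Then I will run both pairs together, over independent preparations, keeping 5 µM streptavidin outside except in the content signal's detergent calibration.

If the pairs agree, I can calibrate the signals and estimate fusion. If they differ by more than my preparations do, the figure gets both sets of traces and no percentage. Dye transfer or repeated fusion by a few vesicles might be responsible, though neither is proven, and averaging would fix nothing.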